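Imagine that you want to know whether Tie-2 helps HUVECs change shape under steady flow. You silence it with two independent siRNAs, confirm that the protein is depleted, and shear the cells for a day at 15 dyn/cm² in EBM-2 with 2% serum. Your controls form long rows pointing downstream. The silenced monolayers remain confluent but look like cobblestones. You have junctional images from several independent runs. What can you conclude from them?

You can take this result at face value, once you have measured it. Recall when the choice of basal medium misleads us. Someone silences VEGFR2, sees normal alignment in low-serum EBM-2, and declares the receptor unnecessary, although the same cells would need it in M199. Now look at our target. It is Tie-2, which HUVECs require in both of those media, and the defect is already visible. There is no missing phenotype to recover, so you do not need a second medium to interpret it.

Proceed in the ordinary way. Trace the VE-cadherin borders of more than 500 cells in each channel, sampling at least five fields. Fit ellipses, and take the long axis over the short axis as elongation. Count the fraction lying along the flow and, separately, the fraction lying across it. Then compare each siRNA with its control using channel summaries, accounting for the run.

If both siRNAs lower elongation and parallel alignment, conclude that Tie-2 is needed for the normal response under these conditions.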